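Can dying tissue pass two tests of activity? In videos of airway cultures, ciliary beat frequency and moving area can both remain substantial at chemical doses that kill most cells. Both are calculated from flickering pixels, which debris or detached cells may supply.

A mutant Kv7 potassium channel can also pass two tests misleadingly. It keeps conducting under two treatments that deplete a lipid it requires, suggesting a firm grip, although its lipid requirement is actually higher. Slowed exchange possibly explains both results. In each pair, the readouts rest on one assumption and become unreliable together when it fails.

**Worked case**

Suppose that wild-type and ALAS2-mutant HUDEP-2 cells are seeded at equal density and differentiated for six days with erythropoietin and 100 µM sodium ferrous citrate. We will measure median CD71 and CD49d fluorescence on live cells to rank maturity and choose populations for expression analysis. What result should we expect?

Here the single assumption is that marker loss means maturation, just as flicker was taken to mean beating and persistence to mean affinity. Heme deficiency with iron loading, like the lethal dose or the channel mutation, can break that link for both readouts.

Reasoning alone does not give the direction. From limited evidence in this line, expect that both markers may be lower in the mutant even though it has fewer mature cells. Iron overload is a possible cause. The plots would then suggest enhanced maturation, with no warning from counts or viability.

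Low CD49d thus cannot confirm what low CD71 seems to say. Base the conclusion on May-Grünwald-Giemsa cytospins, read blind for nuclear condensation and size. Because morphology is also fallible, restage after differentiation with 1 mM 5-aminolevulinic acid. More heme, more mature forms and fewer ring sideroblasts would support a heme-dependent defect. For expression analysis, replace marker-defined populations with an earlier wild-type harvest, such as day 4.5, that looks no more mature than the day 6 mutant.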